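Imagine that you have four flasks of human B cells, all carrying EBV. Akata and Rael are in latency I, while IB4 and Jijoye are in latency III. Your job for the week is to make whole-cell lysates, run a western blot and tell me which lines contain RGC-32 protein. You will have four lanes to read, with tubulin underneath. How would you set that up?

Put 300 mM NaCl in your 4% SDS sample buffer before you lyse anything. You may trust SDS alone to show you everything, but in these cells it can miss RGC-32, and you would tell me that a line has none when it has a little. With salt, a faint band appears in otherwise blank latency I lanes, and the latency III band grows stronger, probably because more protein dissolves. So make one batch of salted buffer, lyse all four pellets in it, and score the lines from that blot.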